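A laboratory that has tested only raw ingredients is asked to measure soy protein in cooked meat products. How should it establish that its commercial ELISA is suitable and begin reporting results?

The laboratory should verify the kit on meat cooked with known amounts of soy, because heating changes both extraction and antibody recognition. Spiking already cooked meat can show good recovery from a kit that misses much of the soy in real products.

First, agree the decision level with the customer and choose a kit with data on heated foods, ideally using a denaturing, reducing extraction. Confirm that it reports soy protein. Trace allergen testing and measuring soy added at percentage levels need different ranges or dilutions.

A practical verification takes two to three weeks:

- Prepare soy-free mince and batches at half, one and two times the decision level, for example 2.5, 5 and 10 mg/kg, using the customer's soy ingredient with a known protein content. Isolates, flours and textured proteins respond differently.
- Keep some raw and cook the rest under realistic conditions, including the harshest process, correcting for cooking weight loss.
- Homogenise thoroughly and test duplicate extractions on five days. Reasonable targets are 50 to 150% recovery, preferably 80 to 120%, and a between-day CV within about 20 to 25%. Recovery after heating may be lower at trace levels, so check each level separately and use a single correction factor only where they agree.
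- Test around ten soy-free products, including relevant spices and pea or other legume ingredients, for background and cross-reactivity.
- Check dilution linearity, and confirm the proposed quantification limit with replicate low-level cooked samples.

If recovery is good in raw meat but poor after cooking, try another kit with stronger extraction. If both are poor, spike a blank extract to distinguish interference, which dilution often cures, from extraction losses. Retorted products and hydrolysed or fermented soy may need outsourced LC-MS/MS, while PCR offers only supporting evidence of soy.

Reporting can begin once the criteria are met and the procedure is approved, with a blank and a cooked control near the decision level in every run. Reports should state mg/kg soy protein, the kit, quantification limit, uncertainty and any recovery correction. The laboratory should also join a proficiency scheme and check that its accreditation scope covers cooked meat before claiming accredited results.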